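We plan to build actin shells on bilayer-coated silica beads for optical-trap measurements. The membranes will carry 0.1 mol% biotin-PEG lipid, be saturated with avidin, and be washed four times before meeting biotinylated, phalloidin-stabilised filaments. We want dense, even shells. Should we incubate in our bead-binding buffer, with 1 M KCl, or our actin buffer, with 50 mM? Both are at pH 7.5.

Free avidin cross-linking the filaments is the obvious concern, but four washes should remove it.

Less obvious is the twentyfold difference in a component that is merely meant to set the conditions. When such a component is plentiful enough, its slight effects can govern binding. Some antibodies against plant cell walls, for example, stain faintly after salty washes, probably because their hold on the target weakens.

On flat bilayers, avidin collects a dense actin layer at 50 mM KCl and almost nothing at 1 M, probably because salt hides the opposite charges that bring them together. I suspect your bead-binding buffer would likewise leave thin shells, inviting you to blame the biotinylation.

Start with the actin buffer, since tight biotin binding cannot hold a filament that never arrives. Add 10–100 nM actin in ten-minute rounds and wash at 50 mM. To settle the matter for beads, compare shell fluorescence in both buffers, each with biotin-blocked beads. If those controls are bright, try neutravidin.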